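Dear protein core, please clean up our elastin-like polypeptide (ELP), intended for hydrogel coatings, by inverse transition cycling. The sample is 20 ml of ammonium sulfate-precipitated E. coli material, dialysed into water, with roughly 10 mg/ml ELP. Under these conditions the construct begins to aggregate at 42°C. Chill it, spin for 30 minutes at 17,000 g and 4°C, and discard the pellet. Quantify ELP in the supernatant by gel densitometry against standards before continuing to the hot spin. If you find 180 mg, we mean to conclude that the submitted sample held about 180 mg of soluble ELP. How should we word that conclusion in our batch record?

Twenty millilitres at roughly 10 mg/ml is about 200 mg, so 180 mg would be an unremarkable result. If it nevertheless misled, the likeliest reason would be my assumption that cold ELP stays dissolved. Dialysis into water can precipitate host proteins, and a positively charged ELP could complex with nucleic acids at low ionic strength and go down with them. But the transition was stated for these very conditions, and 4°C is 38 degrees below it. Residual ammonium sulfate is already reflected in that figure. Finding about nine tenths of the nominal material in the supernatant would also leave little room for a large hidden loss, and anything that pellets in the cold is reasonably excluded from a claim about soluble ELP.

Could the error run the other way, with aggregates counted as soluble? Very small assemblies can survive 17,000 g, and chilling could redissolve material left over from the precipitation. Neither matters much here, because remaining in a cold supernatant is the working definition of solubility for transition cycling. Stating the spin conditions makes that meaning clear. The liquid trapped in a small pellet is minor beside the uncertainty of densitometry.

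That leaves the measurement itself. The gel separates ELP from most host proteins, and a comigrating contaminant is unlikely to rival so abundant a product. Staining deserves more attention, since many ELPs have few basic or aromatic residues and bind Coomassie weakly. An albumin standard could therefore give a neat calibration and a biased mass. The request doesn't identify the standards, so I would specify the same construct.

I am fairly confident the conclusion is sound, provided the standards are known amounts of the same ELP. If the result is 180 mg, record: "The submitted sample contained approximately 180 mg of soluble ELP, measured by gel densitometry of the supernatant after centrifugation at 17,000 g for 30 minutes at 4°C." Then continue to the hot spin.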